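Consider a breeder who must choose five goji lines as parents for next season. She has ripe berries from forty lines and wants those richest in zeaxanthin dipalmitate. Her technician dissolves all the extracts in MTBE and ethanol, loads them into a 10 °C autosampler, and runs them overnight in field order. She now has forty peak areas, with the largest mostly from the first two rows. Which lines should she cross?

She cannot choose yet, because her ranking may reflect how long each vial waited. This diester is so apolar that it can come out of a chilled solution, probably as crystals, despite the MTBE. Six hours can remove a third to a half of the signal, enough to make an excellent parent look ordinary.

Could she correct the numbers with one loss rate? That would be unsafe, since the rate probably depends on concentration, which is the very thing she is comparing.

She should repeat the measurement with the autosampler at 20 °C. To handle oxidation, she extracts with 0.1–0.2% butylated hydroxytoluene. She keeps the residues dry at −20 °C, then dissolves them just before the run in one volume of MTBE followed by two of ethanol, and filters them.

First, though, she injects her richest extract every hour for a full night and regresses area on time. Drift, calculated as 100 × slope / intercept, should be near zero percent per hour. Then she can run the lines in random order and pick her parents.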